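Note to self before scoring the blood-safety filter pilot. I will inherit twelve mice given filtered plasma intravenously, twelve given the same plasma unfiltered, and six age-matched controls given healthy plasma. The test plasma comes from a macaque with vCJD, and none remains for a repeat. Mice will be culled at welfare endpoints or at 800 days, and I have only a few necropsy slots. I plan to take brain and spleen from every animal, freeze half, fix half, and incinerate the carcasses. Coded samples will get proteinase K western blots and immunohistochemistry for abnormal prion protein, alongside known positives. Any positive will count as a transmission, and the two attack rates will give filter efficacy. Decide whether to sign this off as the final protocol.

With no plasma left, what matters most is whether anything here is irreversible. Twelve mice per arm will give a crude efficacy estimate, but this is a pilot and the numbers are fixed. Could 800 days be too short? It is most of a mouse's life, and spleen should help catch silent infection, since vCJD favours lymphoid tissue. Coding, known positives and healthy-plasma controls deal reasonably with staining errors.

That leaves the assumption that every transmission produces detectable abnormal prion protein in brain or spleen. It is fairly safe for brain homogenate injected into brain, but this is a low dose of blood-borne material crossing a species barrier by vein. I know, as a feature of prion biology, that first passage into a new species can cause neurological disease with little or no protease-resistant protein. Blotting and immunohistochemistry both depend on that protein accumulating, so they could fail together.

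Where would such disease show itself? Peripherally delivered prions can enter the nervous system through the spinal cord, and an unusual inoculum need not produce the usual distribution of lesions. Suppose a filtered-plasma mouse develops hindlimb weakness, is culled, and tests negative in both tissues. We would count it as a success for the filter, having burned the tissue that might distinguish a transmitted myelopathy from a tumour or ordinary ageing. If filtration removed the classical form more efficiently than an atypical one, we would overstate protection. I cannot say this will happen, but it is credible and could never be checked afterwards.

Scarce necropsy slots need not prevent a remedy, because removing the vertebral column takes minutes while each animal is already open, and examination can wait.

So I would not sign this version, and I am confident of that. Keep the spinal cord from all thirty mice, with fixed and frozen portions, before incineration. Then prespecify neurological signs with brain or cord lesions, read blind against the age-matched controls, as a separately reported outcome even when prion protein tests are negative.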